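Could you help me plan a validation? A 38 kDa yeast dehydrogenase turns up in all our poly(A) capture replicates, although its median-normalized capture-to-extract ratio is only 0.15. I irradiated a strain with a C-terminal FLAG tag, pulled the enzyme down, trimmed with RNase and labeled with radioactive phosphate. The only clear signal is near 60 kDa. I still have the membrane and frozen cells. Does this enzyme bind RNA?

Most people would look near 38 kDa and dismiss your band as a contaminant. But weak capture can come from a minor form that binds well and migrates elsewhere. The precedent is a single protein, so test yours.

Probe that same membrane for FLAG, including long exposures, and match every radioactive band against every tag band. Repeat with inputs, 1 M NaCl washes, a known binder, and no-UV and untagged controls. Label must require both UV and the tag. Unmatched label may belong to a partner.

Divide each species' background-subtracted radioactivity by its own unsaturated FLAG signal, and estimate its cellular share from the input. The blank main band may still bind RNA that labels poorly.

If the 60 kDa FLAG band requires UV, titrate the RNase and consider an RNA adduct or crosslinked partner. If it appears without UV, it could still have formed after lysis. Before reporting a subpopulation, exclude cleavage, especially for any faster bands, by incubating lysate, adding protease inhibitors and moving the tag.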